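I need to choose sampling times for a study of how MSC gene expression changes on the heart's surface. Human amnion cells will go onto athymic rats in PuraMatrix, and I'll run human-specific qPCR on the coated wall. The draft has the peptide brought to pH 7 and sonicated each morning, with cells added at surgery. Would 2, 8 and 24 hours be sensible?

Host RNA will dominate the extracts, but human-specific primers deal with that.

Every time point assumes that the sample stays where I put it, and this draft assembles the carrier hours before use. A network made beforehand and shattered probably can't re-form as a coat, so later samples would represent whatever happened to be left.

Neutralized PuraMatrix clumps and kills more MSCs. The sonicated version spares them and holds on a slide, but is almost wholly lost from the heart within an hour, before my first sample. I'd get faint signals from stragglers and might mistake lost cells for silenced genes.

The formulation has to change before the timetable means anything. I'll omit the base and mix equal 40 µL volumes of cells in HBSS and peptide in about 10% sucrose, at 0.8–1.0% final, just before application. The cells survive that pH of 4–5 for an hour, and the coat stays put. Surviving doesn't mean unchanged transcription, so my baseline will be cells from the same mixture. I'll confirm retention of labeled cells at one hour, then pilot the three times.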